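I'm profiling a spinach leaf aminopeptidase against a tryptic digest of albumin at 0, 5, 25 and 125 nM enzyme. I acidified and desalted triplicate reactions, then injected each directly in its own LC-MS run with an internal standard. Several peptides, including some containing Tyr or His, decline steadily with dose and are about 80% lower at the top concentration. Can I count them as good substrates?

Yes, you can. Peptides with Tyr, His or Cys become unreliable when samples receive separate TMAB-NHS tags, whose impurities can iodinate or cyanylate them unequally. Your reactions went into the instrument unlabeled, so that source of loss is absent and these peptides belong in the analysis. Normalize to your internal standard, confirm the identifications and agreement among triplicates, and calculate 1 − treated intensity / untreated intensity as usual. A dose-dependent loss of about 80% comfortably passes the 60% working cutoff for a good substrate.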